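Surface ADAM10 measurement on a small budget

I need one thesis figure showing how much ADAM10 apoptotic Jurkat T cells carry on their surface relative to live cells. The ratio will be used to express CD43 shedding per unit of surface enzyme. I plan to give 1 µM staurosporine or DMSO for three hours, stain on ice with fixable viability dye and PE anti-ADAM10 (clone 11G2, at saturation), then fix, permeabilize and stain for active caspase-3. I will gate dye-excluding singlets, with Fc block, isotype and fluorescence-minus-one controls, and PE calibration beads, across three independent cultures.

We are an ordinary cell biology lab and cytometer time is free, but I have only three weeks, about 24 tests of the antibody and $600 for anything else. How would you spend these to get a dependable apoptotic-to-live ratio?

Your ratio will measure bound 11G2, and it equals the ADAM10 ratio only if the antibody can reach the same fraction of molecules in both states. Apoptosis rearranges membrane lipids and strips bulky surface proteins, including CD43, so access could change, as could the enzyme's conformation or partners. I would not assume that this happens, but any such bias would pass straight into your shedding per unit of enzyme.

Most other problems are already covered. Staining cold before permeabilization limits internalization and keeps the intracellular pool out of the signal. The viability dye excludes leaky cells, and caspase-3 separates responders from the rest. Your background controls address autofluorescence and stickiness. Shrinkage and blebbing may remove ADAM10, but that is a real loss per cell, which is what you want to count.

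Saturation compensates for a modest change in affinity, but it cannot expose a hidden epitope. Beads and extra replicates would reproduce that error faithfully. Surface biotinylation sounds like an independent answer, yet it averages over a mixed population and labels the insides of leaky cells, so I would not spend your three weeks on it. A second antibody in the same assay is a cheaper and cleaner check.

I would put the money into a small vial of PE anti-ADAM10 against a different extracellular epitope, confirming that with the supplier, since a different clone name does not guarantee it. Use about eight tests of 11G2 in week one to pilot the full protocol and confirm saturation in both states. Then use six on your three paired cultures, staining parallel aliquots with the second antibody at saturation, which leaves ten for repeats. For each culture, divide background-subtracted PE molecules per cell in treated caspase-positive cells by those in DMSO caspase-negative cells.

If the antibodies give similar ratios, I would be reasonably confident in using the 11G2 value. If they differ by more than the replicate scatter, show both and carry both through the shedding calculation.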